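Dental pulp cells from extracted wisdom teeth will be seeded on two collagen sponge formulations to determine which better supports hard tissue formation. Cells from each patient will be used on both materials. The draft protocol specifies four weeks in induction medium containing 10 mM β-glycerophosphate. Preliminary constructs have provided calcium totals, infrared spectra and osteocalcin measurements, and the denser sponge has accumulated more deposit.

**Setting the dose.** Both sponges will receive sodium phosphate at pH 7.4 in place of β-glycerophosphate. Otherwise, whichever supports more alkaline phosphatase would generate more free phosphate, with further swings by patient, maturity and feed. Osteocalcin could then differ through dose alone.

We will titrate around 3 mM added phosphate. That figure comes from marrow cell monolayers, and findings elsewhere are inconsistent, so we will verify it here by tracking phosphate in spent medium. Total calcium multiplied by total phosphate will guide the range, with precipitation possible above about 5.5 mM², although matrix inhibitors permit some excess.

**Judging deposits.** Constructs and cell-free sponges will be rinsed in Tris-buffered saline and extracted with 1 M hydrochloric acid. Cresolphthalein complexone and malachite green assays will give calcium, phosphate and their molar ratio. A ratio far short of 1.63 will indicate likely precipitation, even with an apatite-like spectrum. Since collagen binds ions, diffraction will establish the phase.

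**Decision.** Materials will be compared within patients, with induced controls lacking added phosphate for RNA. Heavier deposition alone will not decide the choice.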